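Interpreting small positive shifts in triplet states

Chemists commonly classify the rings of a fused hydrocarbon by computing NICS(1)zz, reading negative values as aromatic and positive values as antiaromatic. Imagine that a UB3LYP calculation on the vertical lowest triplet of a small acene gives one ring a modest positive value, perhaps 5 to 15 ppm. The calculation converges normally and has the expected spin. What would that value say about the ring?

Such a value does not establish antiaromaticity by itself. For vertical triplet naphthalene and anthracene, UB3LYP is about 10–30 ppm more positive than full π-space CASSCF, even with negligible spin contamination. Their strongly antiaromatic rings keep their label, but anthracene's outer rings do not, and the difference cannot show which method is correct. Other molecules need their own check. Repeat the calculation with UHF, matching geometry and basis, and report both values. Keep the label if the signs clearly agree. If they differ or either value is near zero, call it method-dependent and add CASSCF as a third opinion where affordable.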